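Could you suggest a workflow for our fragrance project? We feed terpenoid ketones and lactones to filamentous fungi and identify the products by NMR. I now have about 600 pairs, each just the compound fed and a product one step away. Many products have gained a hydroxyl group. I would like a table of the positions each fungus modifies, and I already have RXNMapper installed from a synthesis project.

Running RXNMapper and marking every changed bond is the natural choice, but your pairs omit the source of the new oxygen. The mapper may move your ketone oxygen into the hydroxyl, making an untouched carbonyl look reactive. That probably explains why it gives around three times as many partly correct labels as maximum common substructure (MCS) alignment on such data.

Use MCS instead. LocalMapper is comparably accurate if you prefer a learned tool.

Standardise charges and tautomers first. Where the product is larger and contains the starting skeleton, label the atom that gained a neighbour. Where the skeletons match completely, label changes in hydrogen count or charge. For lactone hydrolysis, label the carbonyl carbon. Review other changes by hand, include symmetry-equivalent positions, and note which rule applied.

The ranking rests on limited evidence and may differ for terpenoids. Label a random subset yourself, then count exact, partial and neighbour-only matches for each tool. In the partial matches, trace the hydroxyl oxygen backwards. If it came from the ketone, you have found the error.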